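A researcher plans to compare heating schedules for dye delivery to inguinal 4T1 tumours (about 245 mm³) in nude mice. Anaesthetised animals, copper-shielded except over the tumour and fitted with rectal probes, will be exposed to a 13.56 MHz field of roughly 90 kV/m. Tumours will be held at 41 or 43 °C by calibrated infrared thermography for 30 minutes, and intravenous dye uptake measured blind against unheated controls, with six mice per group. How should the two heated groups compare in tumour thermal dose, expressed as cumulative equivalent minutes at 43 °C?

Let's put the conversion on the board first. Equivalent minutes are time multiplied by R raised to the power (43 − T), where R is 0.25 below 43 °C and 0.5 above it. Temperature sits in the exponent, so we should ask what the camera actually sees.

It sees radiation from the skin, while the field deposits heat beneath it too. Could the interior be much hotter? A 245 mm³ tumour has a radius of only about 4 mm and lies directly under very thin, hairless skin. Roughly, losing 200–300 W/m² to the room gives a gradient of half a degree per millimetre at the surface. That gradient flattens with depth, and blood and the shielded body draw heat from the base. We might therefore expect much of the tumour to lie within about half a degree of the reading, with the warmest part perhaps a degree above it.

Could we instead have hot skin over an unheated tumour? Heat conducts across 4 mm in roughly two minutes, and the field reaches the whole tumour, so that is unlikely during a 30-minute hold. The rectal probes would reveal any general body heating.

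Now let's size the effect. If both groups run half a degree cooler inside, their dose ratio is unchanged. Half a degree warmer gives about 3.8 and 42 equivalent minutes, still an elevenfold separation. Shrinking it to fourfold would take a sustained two-degree excess, which is more plausible in a larger or deeper tumour.

We should expect about 1.9 equivalent minutes at 41 °C and 30 at 43 °C, so the hotter group receives nominally sixteen times the thermal dose. Modest internal gradients make those figures approximate and may trim the ratio, but the groups should remain about an order of magnitude apart.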